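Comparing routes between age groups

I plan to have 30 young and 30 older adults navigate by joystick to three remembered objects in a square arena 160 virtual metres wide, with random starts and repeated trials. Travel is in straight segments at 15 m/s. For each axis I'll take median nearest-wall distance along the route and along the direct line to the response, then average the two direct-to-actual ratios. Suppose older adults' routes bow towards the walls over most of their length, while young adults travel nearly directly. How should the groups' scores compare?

I'll work out the direction of the ratio first. The direct line supplies the numerator and the travelled route supplies the denominator. A nearly direct route has almost the same wall distances as its reference, so it scores about 1. A route that bows towards a wall has a smaller denominator on that axis. If, for illustration, the direct median is 40 metres and the actual median is 25, that axis gives 1.6, and averaging with an unchanged second axis gives 1.3.

I wonder whether choosing the median could decide the result. It would matter if the excursions were brief, since a median can ignore a short visit to a wall that a mean would register. Here the bowing covers most of the route, so both summaries should fall. Constant travel speed also means that samples taken during movement are evenly spaced along the path, provided I leave out stationary turning. Switching to the mean would alter the values somewhat, but I see no reason for it to reverse the ordering.

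Could the two axes cancel? On a diagonal journey, bending towards one wall can take me farther from another. But full cancellation takes a lot: halving the distance on one axis gives a ratio of 2, while doubling it on the other gives 0.5, which still averages 1.25. Some individual routes may score near or below 1, but that is unlikely to dominate across random starts when the routes generally move wallwards. Using the line to the response also means that simply misremembering the location does not count as a detour.

I therefore expect older adults to score higher, typically above 1, with young adults close to 1. The size of the gap will depend on how deeply the routes bow, and the higher score can be read as travel closer to the walls than the direct path required.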